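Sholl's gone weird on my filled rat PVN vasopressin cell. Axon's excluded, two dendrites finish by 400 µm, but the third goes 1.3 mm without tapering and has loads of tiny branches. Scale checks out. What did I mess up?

That third dendrite is probably axonal, even though you've already excluded one axon. Magnocellular vasopressin cells can send several axon-like processes from the soma or proximal dendrites. Their dendrites are usually short and simple, so running 1.3 mm without tapering fits an axon much better.

Follow every process from origin to end at high power, including the one you excluded. Main axons are beaded, often thick, and arc laterally around the fornix toward the median eminence, while others can head elsewhere. If yours branches from the excluded axon, it's a collateral. If it arises independently, count it separately as "axon-like," since shape isn't proof. Retag it from its origin, keeping any parent dendrite as dendrite, and rerun Sholl.

Inspect the tiny branches in the raw image too. They could be real terminal branches, but automatic tracing readily turns varicosities and background into spurs. Delete those with no visible process, and apply the same minimum branch length to every cell. Leave short, finely beaded twigs on true dendrites unclassified.

The other possibility is that the trace jumped onto another filled process or a stained blood vessel. Look for a sudden change in caliber or depth, especially at section joins, or a lumen, and cut the trace there.

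If it stays ambiguous, MAP2 staining would support a dendrite and vGluT2 an axon, provided the tissue is still stainable. Otherwise, report Sholl with and without it. Check your other cells too, without assuming they all have extra axons.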